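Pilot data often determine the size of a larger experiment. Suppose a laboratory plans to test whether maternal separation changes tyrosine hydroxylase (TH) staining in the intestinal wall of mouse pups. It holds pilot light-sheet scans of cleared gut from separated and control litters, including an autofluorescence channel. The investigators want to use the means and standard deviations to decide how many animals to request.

Begin by turning each pilot scan into a 3D surface model and examining all sides for places where the outer muscle stops. This layer can strip off together with the myenteric plexus, leaving submucosa that passes for the true exterior by eye and almost does so in micrographs. Values from simple outlines may thus carry handling damage into both the variance and the group difference. Required sample size scales roughly with variance divided by the squared difference, so either error can be costly.

Working blind, view TH and limit each region to wall with complete myenteric and submucosal plexuses. Consult slices when unsure. Faint staining within intact layers stays, while segments lacking any intact wall are dropped. Cut away the bright bundles that enter from the mesentery, recognizing them by their path, since thresholding could also delete plexus. Omit mucosa and lumen, then calculate summed original TH intensity per retained volume.

Base the power calculation on these values, allowing for litter effects and rejected segments. How much trimming matters has not been established, so repeat the calculation without it and check whether one group lost more tissue.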